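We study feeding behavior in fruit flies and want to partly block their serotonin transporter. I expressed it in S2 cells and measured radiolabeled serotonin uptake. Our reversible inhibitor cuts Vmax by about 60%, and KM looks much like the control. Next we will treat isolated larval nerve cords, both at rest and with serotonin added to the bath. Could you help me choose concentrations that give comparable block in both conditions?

Curves like yours can arise when a compound binds both orientations of a transporter but holds the inward one more tightly. Added serotonin pushes carriers inward, and a slow return keeps them there. Vmax drops clearly, while the accompanying fall in KM disappears into fitting error. Using one dose throughout could thus overinhibit your supplemented cords, where IC50 might be only a third as large.

Go back to the S2 cells and titrate the inhibitor fully at one twentieth of KM, at KM and at five times KM, all in one session. Stay within linear uptake and copy your earlier preincubation. Compare the outer two IC50 values as a low-substrate to high-substrate ratio. A confidence interval wholly above 1 means serotonin strengthens the block.

Then plot 1/IC50 against θ = [S]/(KM + [S]), fit a straight line, and read off a starting dose for each expected serotonin level.

The supporting evidence is narrow, and the fly protein may have a different slowest step. Let your titrations decide, and verify the doses in tissue.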